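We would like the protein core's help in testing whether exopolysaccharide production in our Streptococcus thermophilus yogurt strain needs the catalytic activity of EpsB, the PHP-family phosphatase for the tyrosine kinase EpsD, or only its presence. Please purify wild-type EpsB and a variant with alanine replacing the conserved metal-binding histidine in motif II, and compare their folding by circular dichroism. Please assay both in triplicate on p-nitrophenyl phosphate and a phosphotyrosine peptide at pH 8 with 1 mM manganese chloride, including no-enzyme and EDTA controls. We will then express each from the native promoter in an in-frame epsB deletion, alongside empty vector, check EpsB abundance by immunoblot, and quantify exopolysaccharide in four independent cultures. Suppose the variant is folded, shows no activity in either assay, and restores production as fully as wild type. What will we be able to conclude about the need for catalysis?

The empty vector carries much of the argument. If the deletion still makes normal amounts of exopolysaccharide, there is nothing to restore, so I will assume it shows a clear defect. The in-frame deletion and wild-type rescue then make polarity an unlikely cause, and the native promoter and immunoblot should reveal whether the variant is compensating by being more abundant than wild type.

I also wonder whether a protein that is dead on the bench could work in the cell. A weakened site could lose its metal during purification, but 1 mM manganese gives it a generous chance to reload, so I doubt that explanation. But does failure on these two substrates mean failure on EpsD? Both are small molecules, and neither offers the contacts of a protein partner. EpsD could hold its phosphorylated tail against a weakened site, or help stabilise that site, which still has its other metal ligands. The two assays could therefore be blank for the same reason while the variant dephosphorylates EpsD quite well. Full rescue would then be just what we would see if catalysis were essential.

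The result you describe would show that this histidine is dispensable for production, and would leave the need for catalysis open.

I would incubate the variant with phosphorylated EpsD, alongside wild-type and no-enzyme controls, and blot for phosphotyrosine relative to total EpsD. I would also take an alanine substitution of the conserved catalytic arginine through the same tests and complementation, since it disables the site in a different way. Rescue would support a noncatalytic role only for a variant that leaves EpsD phosphorylated even after long incubation. If such a variant is folded and expressed but fails to rescue, catalysis is probably required.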